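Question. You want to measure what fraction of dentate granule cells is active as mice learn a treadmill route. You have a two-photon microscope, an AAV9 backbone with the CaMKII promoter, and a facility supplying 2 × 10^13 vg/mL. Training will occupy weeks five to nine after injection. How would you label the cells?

Model answer. Any label will spend weeks inside the cells being counted, and a detector that engages its target can change the quantity detected. Fluorescent beacons, for example, can increase the RNA that they are meant to count, probably by stabilising it.

Here, sparse firing invites a slow, sensitive calcium indicator, but GCaMP6s raises granule cell excitability, and others may too. Extra active cells could then be credited to learning.

At this titre, GCaMP6s and jGCaMP8s can provoke generalized seizures, which peak around weeks six to eight, in the middle of training. GCaMP6f hardly ever does, so I would choose it despite its lower sensitivity. I would find the lowest usable dose in a nine-week pilot with implants and weekly EEG, and include untrained mice at matching times after injection.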